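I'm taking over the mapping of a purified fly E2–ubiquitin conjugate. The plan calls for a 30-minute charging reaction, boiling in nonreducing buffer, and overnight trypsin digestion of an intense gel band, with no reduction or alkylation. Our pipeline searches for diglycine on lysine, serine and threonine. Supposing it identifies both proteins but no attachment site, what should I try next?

One possibility has been excluded in advance, presumably as too fragile to reach the detector. But harsh treatment often leaves enough of a strong signal to read. I remember that the detergent Empigen, expected to disrupt indirect protein–RNA associations, leaves the exon junction complex on RNA because it is locked around the strand.

My peptide has no such lock, only numbers on its side. Still, the excluded residue is cysteine, exactly where an E2 carries ubiquitin. I could declare the preparation a failure with the right spectrum already on disk.

First, then, I'll search again with 114.0429 Da allowed on cysteine, including charges three and four. Abundant thioesters can outlast boiling and in-gel digestion well enough for identification. If nothing appears, I'll test the workflow on a known charged E2 and its active-site serine mutant. Even their success wouldn't exclude losses from my sample, so I'd then try room-temperature SDS and evaluate a three-hour pH 5 digest with Arg-C Ultra and Lys-C.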